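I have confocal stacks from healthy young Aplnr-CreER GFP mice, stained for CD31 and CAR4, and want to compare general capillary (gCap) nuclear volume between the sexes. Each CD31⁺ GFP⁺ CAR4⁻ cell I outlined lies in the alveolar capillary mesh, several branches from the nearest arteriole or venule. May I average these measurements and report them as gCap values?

Yes. Identity becomes a concern when cells are chosen by CD31 and GFP alone, as in a sort, because this driver also marks arterial and venous cells, some expressing Gpihbp1. They make up about 4% of labeled cells in tissue, possibly more given hard-to-see vessels, so sorts count as enriched and may need validated extra gates.

You have already placed every measured cell within the capillary mesh, which excludes those populations. Calculate a mean nuclear volume for each mouse, compare the sexes with animals as replicates, and report the values as gCap measurements.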